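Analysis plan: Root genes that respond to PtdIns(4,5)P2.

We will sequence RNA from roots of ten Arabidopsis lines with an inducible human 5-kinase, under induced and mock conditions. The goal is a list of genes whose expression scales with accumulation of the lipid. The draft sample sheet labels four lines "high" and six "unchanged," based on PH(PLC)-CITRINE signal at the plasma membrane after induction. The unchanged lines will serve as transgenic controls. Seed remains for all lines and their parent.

The six controls are defined solely by a sensor that failed to move. PH(PLC)-CITRINE can stay cytosolic in roots rich in kinase-made PtdIns(4,5)P2, so this group may contain strong accumulators. Comparing against it could erase or even reverse real expression differences.

Before sequencing, we will replace the labels with lipid values for all ten lines and the parent. Induced and mock samples, each comprising at least three replicates of three six-day-old seedlings, will be labeled for about 20 hours with 10 µCi of ³²P-orthophosphate. Following extraction, thin-layer separation, and phosphorimaging, we will compute PtdInsP2 and PtdInsP as proportions of labeled phospholipid, plus their ratio.

Each gene's induced/mock log fold change will then be regressed on that of PtdInsP2, using matched induction conditions. Only lines with parent-like lipid profiles will be controls. Loss of membrane PH(FAPP1) can corroborate activity in roots, since whole-seedling extracts dilute local changes.

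Induction will be brief, as root defects can arise within 12 hours. Because PtdInsP drops too, hits will be described as responding to the combined lipid shift.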